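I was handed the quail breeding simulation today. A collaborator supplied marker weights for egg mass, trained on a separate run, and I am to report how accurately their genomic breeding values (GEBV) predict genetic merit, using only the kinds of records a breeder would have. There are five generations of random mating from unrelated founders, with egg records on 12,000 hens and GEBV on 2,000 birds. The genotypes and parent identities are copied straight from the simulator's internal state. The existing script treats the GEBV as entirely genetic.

First I need to trace where the genotypes and pedigree came from, because that decides whether the GEBV needs a residual. In a real flock, miscalled markers, imputation mistakes and wrong parents add variation that does not follow the pedigree. Forcing independent noise into the genetic variance should pull the accuracy down. There I would estimate the GEBV residual variance, plus the residual covariance if birds had both observations.

These files, though, hold the simulator's own alleles and matings. Each GEBV is an exact sum of inherited marker effects, and every parent is right. Nothing can generate that extra variation, so the script's assumption holds.

I will run it as written. It fits egg mass and GEBV together by REML, with the pedigree relationship matrix and an unstructured genetic covariance matrix. Egg mass keeps its fixed effects and residual. The GEBV residual stays at a tiny constant, with no residual covariance. I will divide the genetic covariance by the product of the two genetic standard deviations and report that as accuracy, with its standard error.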